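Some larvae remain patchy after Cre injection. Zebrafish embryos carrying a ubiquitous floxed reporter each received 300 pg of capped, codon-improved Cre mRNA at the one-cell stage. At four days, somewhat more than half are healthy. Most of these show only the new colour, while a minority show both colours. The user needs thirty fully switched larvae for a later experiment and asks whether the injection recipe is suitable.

The usual approach is to inject a few hundred picograms and discard the mosaics, and its flaw appears when that amount is carried over to TAT-Cre protein. Protein is not replenished after injection and needs about 1 ng, supplied as 1 nL of 1 µg/µL. At 100 pg it has no visible effect, and at 0.5 ng it mainly produces mosaics.

These embryos, however, received mRNA, which is translated repeatedly. A dose of 300 pg is appropriate for the codon-improved message, and a minority of patchy larvae is normal. There is no reason to move to nanogram amounts, so keep the recipe.

Plan on roughly half of injected carriers being both healthy and fully converted. Thirty larvae therefore call for a little over sixty carriers, and eighty leaves a margin. Double the egg count if only half inherit the reporter. Score at four days alongside uninjected and mock-injected siblings, and retain animals with even expression of the new colour and no trace of the original.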